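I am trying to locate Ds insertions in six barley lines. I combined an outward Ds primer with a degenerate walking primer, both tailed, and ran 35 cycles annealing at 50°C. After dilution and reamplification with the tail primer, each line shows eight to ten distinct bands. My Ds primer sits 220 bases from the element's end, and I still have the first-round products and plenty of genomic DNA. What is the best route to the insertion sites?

Your first round allowed the walker to anneal in all 35 cycles. Bands can generally be taken as junctions when stringent linear amplification is followed by only a few permissive cycles, probably because products needing two walker events get little chance to form. Your program had no such enrichment and gave those products ample opportunity. The conventional caution therefore applies: treat the bands as unidentified and use nested PCR.

1. Design two untailed, outward-facing Ds primers between your present primer and the element's end. Space them about 70 bases apart, aim for melting temperatures near 65°C or above, and leave at least 40 bases of Ds beyond the inner one so that you can recognize true products.
2. Dilute the saved first-round reaction about 100-fold. Amplify 1 µl with the outer of the new primers and the tail primer for about 25 cycles at a stringent annealing temperature.
3. Dilute that product likewise and repeat with the inner primer.
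4. Include a tail-primer-only reaction at each stage, because your original products carry the tail at both ends and can still amplify. Also take water and barley lacking Ds through the entire procedure.
5. Run the two nested reactions side by side. Choose bands that shorten by the spacing between the new primers and are missing from the controls. Disregard bands that stay the same size, however bright they are.
6. Purify the chosen bands and sequence with the inner primer. Clone any that give mixed reads or an unreadable junction. Accept only sequences in which the Ds end runs directly into barley DNA.
7. Map each flank and design a primer facing back toward the insertion. Pair it with a Ds primer on the original genomic DNA. The carrier line should give the predicted product, and barley lacking Ds should give none.

If a line yields nothing, try another walker or the opposite end of Ds before concluding that it has no insertion.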